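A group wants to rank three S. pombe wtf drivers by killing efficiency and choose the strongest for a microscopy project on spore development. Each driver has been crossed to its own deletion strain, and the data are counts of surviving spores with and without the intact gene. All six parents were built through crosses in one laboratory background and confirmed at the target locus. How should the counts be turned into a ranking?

Start with equal numbers of driver-bearing and driver-free spores. The first class survives. Let p be the fraction of the second inheriting a fully effective suppressor, and k the fraction of unprotected spores killed. Survivors then stand in the ratio 1 to 1 − k(1 − p), so transmission is

T = 1/[2 − k(1 − p)].

Rearranging gives 2 − 1/T = k(1 − p). The counts therefore measure killing only when p = 0. With an unlinked suppressor in one parent, apparent killing halves, and with one in both, it vanishes. Either could reverse the ranking.

Common ancestry cannot establish p = 0, because gene conversion during strain construction can make a paralog into an antidote, at an unknown frequency. So sequence each driver's closest paralogs, especially antidote-only ones, in both actual parents, using unique flanking primers and full-length Sanger reads. Compare them with the references, each other and the driver for copied tracts and altered repeats or C termini. Delete suspects from both parents and cross again to test their effect. Rank by k = 2 − 1/T from suppressor-free crosses, remembering that unrelated suppressors escape this screen.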